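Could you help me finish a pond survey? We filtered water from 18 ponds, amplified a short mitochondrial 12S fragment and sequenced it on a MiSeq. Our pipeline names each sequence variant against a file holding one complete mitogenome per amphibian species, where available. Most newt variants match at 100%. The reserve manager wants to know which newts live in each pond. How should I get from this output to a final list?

A list copied from those hits could name the wrong newt, because a mislabelled mitogenome still matches perfectly. If the true species lacks a 12S reference, no rival hit warns you.

List every plausible local newt and obtain several independently identified sequences for each, sequencing vouchers to fill gaps. Trim everything, including the mitogenomes, to your exact amplicon and build a bootstrapped maximum-likelihood tree. Set aside references that fall outside their named species, pending verification, then rerun the assignments. Keep names provisional wherever an alternative is missing or indistinguishable.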